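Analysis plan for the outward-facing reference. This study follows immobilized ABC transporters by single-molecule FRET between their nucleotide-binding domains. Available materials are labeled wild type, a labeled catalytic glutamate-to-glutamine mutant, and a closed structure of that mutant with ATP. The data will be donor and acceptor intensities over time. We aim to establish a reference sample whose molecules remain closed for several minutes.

We will measure closed occupancy and dwell time for the mutant, vanadate-treated wild type and untreated wild type, all with Mg-ATP and saturating substrate. Structures establish abundance only: the mutation prolongs closure greatly in some transporters and not at all in others, while vanadate can leave most molecules open. Recordings will outlast untreated dwells. Bleaching, estimated from irreversible signal loss, will be removed using 1/τ_closed = 1/τ_observed − k_bleach. A trap will qualify only if it clearly outlasts untreated wild type and exp(−t/τ_closed) reaches one half for the required duration t.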